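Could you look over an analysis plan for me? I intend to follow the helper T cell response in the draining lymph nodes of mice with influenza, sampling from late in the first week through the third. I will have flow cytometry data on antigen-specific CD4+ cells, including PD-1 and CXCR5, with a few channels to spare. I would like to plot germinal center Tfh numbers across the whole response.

Spend those channels on Bcl6 and germinal center (GC) B cell markers. The PD-1^hi CXCR5^hi population arrives before GCs do, with middling Bcl6 well short of its mature level, so a curve drawn from surface staining would rise too soon. Reports from different labs disagree about this, which is why your series should compare days 6–7 with day 14.

At each harvest, establish GC status from B cell counts and from sections stained for GL7+ IgD-negative regions. Separate the antigen-specific CD44^hi cells into CXCR5-negative, intermediate and high populations, using identical boundaries and cytometer settings throughout. Record Bcl6 mean fluorescence intensity for each and for naive cells, then calculate (high − naive) / (intermediate − naive). Close to 1, the high population has no more Bcl6 than the intermediate one. Show the underlying intensities, as no validated threshold defines GC-Tfh.

If the high gate stays empty until GCs form, draw the curve as you intended. If it fills sooner with peak-level Bcl6, start the curve where counts and sections show GCs. If it fills sooner with intermediate Bcl6, plot those cells as an earlier stage and require both higher Bcl6 and GCs for the GC-Tfh curve.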